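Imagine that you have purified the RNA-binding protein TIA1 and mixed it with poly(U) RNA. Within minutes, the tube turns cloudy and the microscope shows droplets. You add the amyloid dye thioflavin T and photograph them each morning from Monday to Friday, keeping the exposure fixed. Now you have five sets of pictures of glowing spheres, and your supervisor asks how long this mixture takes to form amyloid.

You might answer Monday, because the droplets were already bright. But fresh condensates light up this dye, probably because their viscous interior restricts its rotation. You might answer never, because they got no brighter. Yet droplets can remain round and look equally bright while fibrils form in the sample. So leave brightening out of your requirements altogether. Even as one item on a checklist, it can veto a real conversion.

Here is what you do. First, mix a new sample with 10 to 20 micromolar dye and immediately start recording whole-well fluorescence. Excite at 440 nanometres, collect at 485, and read every 15 minutes. Seal the plate, hold temperature and agitation constant, and choose a gain at which preformed fibrils stay on scale.

Second, subtract a blank of dye plus RNA. If you have a variant that condenses without making fibrils, run it alongside.

Third, for wells that climb clearly beyond control drift, subtract the fresh-condensate signal and divide by the total rise to the plateau. The time at which that fraction reaches 0.5 is your answer. Repeat with independent preparations, and remember that half the signal need not mean half the protein.

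Fourth, look at every curve. Two phases get two half-times, an unfinished rise needs a longer run, and a flat line means no conversion detected.

Fifth, examine fresh and aged material by negative-stain electron microscopy. A sustained rise together with new, unbranched fibrils establishes conversion. Don't demand detergent resistance, since these fibrils can be fragile.

Finally, check that seeding shortens the half-time and that fibrils also form without dye.

Keep your photographs as a record of morphology. The evidence for unchanging brightness is narrow, and your protein may differ, so compare images with the bulk curve before timing anything from them. That curve cannot locate fibrils inside or outside droplets, and poorly staining fibrils need an electron microscopy time course. Proving cross-β structure takes diffraction or structure determination.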